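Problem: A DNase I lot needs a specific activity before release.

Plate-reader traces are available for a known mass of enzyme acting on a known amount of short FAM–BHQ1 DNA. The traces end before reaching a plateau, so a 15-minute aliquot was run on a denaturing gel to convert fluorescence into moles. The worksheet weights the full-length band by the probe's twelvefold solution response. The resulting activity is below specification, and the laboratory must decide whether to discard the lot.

The twelvefold factor was measured in solution but applied to a gel band. Denaturing PAGE can largely disable BHQ1, leaving uncleaved DNA with upwards of half the product's brightness per mole. The worksheet may therefore undercount cleavage severalfold, and that error passes straight into specific activity. A factor derived from FRET distances is no safer. The probable cause, a chemical change in BHQ1, is unconfirmed, but the brightness can be checked directly.

1. Rerun the aliquot beside equimolar uncleaved and completely cleaved probe. Scan unstained and subtract background.
2. Divide the cleaved standard's signal by the uncleaved standard's to get f.
3. From the aliquot's total product signal P and full-length signal S, calculate F = P/(P + f × S).
4. Subtract an inactive-enzyme trace from the plate trace to get D(t). The fraction cleaved over time is F × D(t)/D(15 min).
5. Multiply that curve's initial slope by the moles of probe in the well, then divide by the enzyme mass.

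Verify that equal loads give similar values of P + f × S, and judge the lot on the recalculated activity.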